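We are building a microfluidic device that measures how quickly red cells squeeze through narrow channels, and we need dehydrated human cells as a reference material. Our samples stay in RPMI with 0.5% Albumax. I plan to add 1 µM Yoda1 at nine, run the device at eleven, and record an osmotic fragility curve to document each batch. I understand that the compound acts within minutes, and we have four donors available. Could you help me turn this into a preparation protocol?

Start the treatment much earlier, because at eleven your reference cells will probably be indistinguishable from controls in water content. This dose dehydrates cells within 30 minutes in saline with 2 mM calcium, but takes about 6 hours to do so detectably in your medium. Expect no separation for the first 3 hours or so. The likely reason is that RPMI's 0.42 mM calcium limits Gardos channel activation, and water leaves only when potassium loss outruns sodium entry.

1. Run a pilot in your medium at 37 °C, collecting at 0.5, 3, 6 and 24 hours. The last two collections matter most. Carry a vehicle tube for every donor and time.
2. Alongside it, expose cells to 1 µM Yoda1 or vehicle for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. This is your positive control.
3. At each collection, mix 10 µL of cells with 250 µL of each hypotonic saline dilution. Centrifuge after 5 minutes and read the supernatant at 415 nm.
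4. Obtain the half-lysis tonicity, C50, from four-parameter sigmoid fits. Dehydration makes ΔC50 = C50(treated) − C50(vehicle) negative.
5. If only the saline control shifts early, the compound works and you should keep incubating. If that control also fails, troubleshoot the compound and assay.
6. Verify late shifts by weighing pellets before and after drying. Calculate (wet mass − dry mass)/dry mass, allowing for trapped medium. Potassium lost should also exceed sodium gained.
7. Add collections around the onset, then schedule device runs for a time when water loss is confirmed.

Do not approve batches by appearance or calcium signal, as both change long before hydration does. The 6-hour figure has limited support and may differ between fresh and precultured cells, so let your pilot set the protocol. Repeat it if you raise the dose or add calcium.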